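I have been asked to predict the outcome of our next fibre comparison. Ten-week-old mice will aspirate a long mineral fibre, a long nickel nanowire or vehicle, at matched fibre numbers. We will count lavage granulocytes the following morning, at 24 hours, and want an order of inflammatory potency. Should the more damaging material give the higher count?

My prediction assumes that washing retrieves a similar share from every group. When recovery depends on the state of the sample, totals come out low by unequal amounts. Soil scientists meet this when rinsing salt from a mineral fraction, since some soils lose more carbon than others and the comparison shifts.

Here the treatment may alter the organ I am washing. Cells caught in thickened, congested lung would never reach my tube, and I might recommend the worse material as the gentler one.

So I can't promise the higher count. Long mineral fibres can give modest lavage numbers despite severe lesions, enough to swap the order, although trapping is only a proposed explanation. I'll request separate histology mice in each group, also for 24 hours. Their lungs will go unlavaged into fixation with 10% formalin, and I'll score coded sections from every lobe because lesions are patchy. If the two readouts agree, I'll report that order. Severe lesions with a modest count will mean an unresolved ranking.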